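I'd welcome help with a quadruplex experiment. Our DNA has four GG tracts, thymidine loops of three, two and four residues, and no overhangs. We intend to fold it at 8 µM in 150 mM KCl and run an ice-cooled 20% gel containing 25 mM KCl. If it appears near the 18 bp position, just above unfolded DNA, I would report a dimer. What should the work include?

Leave that band unassigned. This DNA is mostly monomeric when dilute, yet runs there alongside multimers.

Transfer an NMR sample into D2O: monomer imino signals disappear immediately, whereas several multimer signals last overnight. Expect a mixture at 400 µM. In ordinary water, lower DNA and potassium tenfold, separately, and assign peaks that gain relative intensity to monomer.

Then heat and cool your 8 µM sample at 0.2°C per minute, reading at 295 nm. Hysteresis points to multimers. If the curves coincide and monomer peaks take over on dilution, report mainly monomer at 8 µM.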